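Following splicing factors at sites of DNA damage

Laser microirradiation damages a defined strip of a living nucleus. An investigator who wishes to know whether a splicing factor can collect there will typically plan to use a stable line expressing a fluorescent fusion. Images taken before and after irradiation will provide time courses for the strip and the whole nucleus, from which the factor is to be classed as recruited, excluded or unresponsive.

The basic measure, using background-subtracted intensities, is R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. A departure from one that exceeds the noise in undamaged regions means recruitment if upward and exclusion if downward. A clear response in untreated cells can be accepted as it stands.

A flat trace requires more work. Stably expressed SNRPA1-GFP barely marks the track in U2OS cells, yet it accumulates after transcription or splicing is inhibited, or when expressed transiently. Whether other factors or cell types conceal recruitment in this way is unsettled, and the same treatments are the way to find out. Each subunit needs its own test, since members of one complex can move in opposite directions.

Pretreat parallel cultures for one hour with vehicle, 50 μM DRB to inhibit transcription, or 100 nM spliceostatin A to inhibit splicing. Irradiate them identically, alongside a GFP-only control, and image at once. Describe a stripe found only with drugs as inhibitor-dependent. If all remain flat, confirm damage by γH2AX staining and express the fusion transiently at roughly two to four times the stable level. When that too yields nothing, report no detectable recruitment.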